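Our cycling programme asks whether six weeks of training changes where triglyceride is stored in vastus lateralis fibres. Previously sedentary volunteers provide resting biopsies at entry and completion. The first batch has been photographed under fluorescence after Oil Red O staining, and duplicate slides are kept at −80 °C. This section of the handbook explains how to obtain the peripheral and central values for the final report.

The customary route is to split the existing images into edge and centre, but Oil Red O inflates the edge's apparent share and can overlook half the droplets or more. Even highly reproducible values may therefore misplace the store.

1. Base localisation on duplicates stained with BODIPY 493/503, which reveals more droplets. Fix, label laminin and fibre type, then incubate for 20 minutes protected from light.
2. Process both visits together and image within about a day, so that slide age cannot mimic training.
3. Measure 100 × stained area / region area under common thresholds. Use 2 µm and 5 µm edges, because the boundary affects the answer.
4. Test whether region interacts with visit, as this addresses redistribution directly.
5. Compare the effect with variation across serial sections (100 × SD / mean) to gauge measurement noise.
6. Reserve unconfirmed Oil Red O images for whole-fibre trends, which are less affected. BODIPY itself has had little independent validation, so verify important shifts by electron microscopy where possible.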